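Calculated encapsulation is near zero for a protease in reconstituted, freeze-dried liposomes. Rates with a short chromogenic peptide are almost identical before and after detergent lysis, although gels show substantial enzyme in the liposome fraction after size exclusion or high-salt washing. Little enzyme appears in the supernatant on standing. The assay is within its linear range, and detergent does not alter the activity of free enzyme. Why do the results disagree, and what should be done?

Most likely the substrate is reaching the enzyme inside the liposomes. The calculation assumes that entrapped enzyme is silent until lysis, but a bilayer can pass a small peptide while retaining a protein, particularly after freeze-drying or near its phase transition. Detergent then adds nothing, even with good loading. Not every freeze-dried preparation is this permeable, so you need to test yours.

The other real possibility is enzyme bound to the outer surface. High-salt washing argues against electrostatic binding, but leaves hydrophobic adsorption open. Less likely, protein aggregates are travelling with the liposomes.

To distinguish these, use an inhibitor too large to cross the membrane, such as soybean trypsin inhibitor or a suitable serpin. Avoid alpha-2-macroglobulin, since trapped proteases still cleave small peptides. Find a dose and incubation time that inhibit free enzyme by at least 95%, with and without detergent, then compare these with uninhibited samples:

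- Intact liposomes plus inhibitor should retain activity if the enzyme is inside, even when you raise the dose.
- Liposomes lysed before adding inhibitor should lose it, showing that protection needs the membrane.
- Empty liposomes mixed with enzyme, then inhibitor, should also lose it, showing that surface binding alone does not protect.

What follows depends on the result:

- If the enzyme is protected, calculate encapsulation as the inhibited intact rate minus the inhibited lysed rate, divided by the uninhibited lysed rate. Use unwashed material for the overall percentage.
- If it is exposed, float the liposomes through a density gradient. Surface-bound enzyme rises with the lipid and calls for a change in lipid composition or loading method. Aggregates stay below and call for clarifying the enzyme stock before loading.

If no suitable inhibitor exists, digest with proteinase K with and without detergent and compare the surviving bands. Should you need a membrane that is tight to small molecules, dry with sucrose or trehalose on both sides and assay well below the lipid transition. An undried aliquot will show whether drying introduced the permeability.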